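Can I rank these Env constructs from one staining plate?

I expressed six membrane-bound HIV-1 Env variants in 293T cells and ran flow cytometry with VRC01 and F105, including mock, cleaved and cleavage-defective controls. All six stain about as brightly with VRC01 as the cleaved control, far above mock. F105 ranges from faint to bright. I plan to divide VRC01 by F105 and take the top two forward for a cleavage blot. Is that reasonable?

Yes, use the ratio. It becomes misleading when the CD4 binding site is shielded, for example by the glycan at position 197. A well-expressed, cleaved Env can then stain near background with both antibodies, even though VRC01 neutralizes its pseudovirus. In that case you would judge PGT151 and F105 separately against an expression marker such as 2G12 or PGT121.

Your six variants all stain strongly with VRC01, however. They are on the surface and that epitope is accessible, so there is no need to restain.

Subtract each antibody's mock signal, divide VRC01 by F105, and see where each variant falls relative to your cleaved and cleavage-defective controls. Take the two highest, provided they resemble the cleaved control. If several have F105 signals indistinguishable from mock, treat them as tied, because tiny denominators make their order unreliable. Bright F105 suggests uncleaved or open Env.

Then run your planned blot on plasma membrane Env, immunoprecipitated with a cleavage-independent antibody. Mostly gp120 with little gp160, beside the uncleaved control, confirms the choice.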